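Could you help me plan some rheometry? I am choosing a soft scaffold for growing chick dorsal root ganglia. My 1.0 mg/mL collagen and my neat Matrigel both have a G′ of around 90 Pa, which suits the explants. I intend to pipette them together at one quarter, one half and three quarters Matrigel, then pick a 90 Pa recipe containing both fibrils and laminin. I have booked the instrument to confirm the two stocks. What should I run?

Put the three mixtures on the rheometer as well, since matching stocks can produce softer blends. Using one Matrigel lot, gel at least three samples of each on the plate for 30 minutes at 37 °C, and read G′ at 1 Hz and 1% strain.

Your best candidate is one quarter Matrigel. At one half and three quarters, expect readings below both stocks. Those recipes leave just 0.50 and 0.25 mg/mL collagen, giving a poorly connected network, while the Matrigel is itself too diluted to make up the loss.

For a rough guide, calculate 90[(1−f)² + f²] Pa, with f as the Matrigel fraction. It suggests losing about half the stiffness at the midpoint, although it is unvalidated and may exaggerate softening at one quarter. The evidence for these particular ratios is narrow, so let your readings decide.

Also inspect fibril length and branching by confocal reflection, with collagen diluted equally in buffer for comparison. If you need more laminin, maintain the final collagen concentration with a stronger stock. Test that recipe too, because it could exceed your target.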